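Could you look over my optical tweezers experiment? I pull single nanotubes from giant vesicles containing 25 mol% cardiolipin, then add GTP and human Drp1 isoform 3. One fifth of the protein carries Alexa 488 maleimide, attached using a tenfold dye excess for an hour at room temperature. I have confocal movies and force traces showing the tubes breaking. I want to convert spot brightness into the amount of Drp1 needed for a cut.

First test the labeled stock by itself, beside wild type. Your labeling conditions essentially abolish lipid-stimulated GTPase activity and can also destroy binding. The unlabeled majority could be breaking every tube, with brightness underreporting the working scaffolds.

1. Incubate 1 µM protein and 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC).
2. Follow phosphate with malachite green. Divide the rate with liposomes by the rate without, reject ratios near one, and compare absolute rates.
3. Leave the probe alone on tubes for ten minutes, wash, and confirm binding.
4. If it fails, test replacements identically. BODIPY-FL iodoacetamide can preserve stimulation but may cause aggregation. GFP impairs either terminus, although 0.5 µM C-terminal mEGFP fusion plus 0.5 µM unlabeled Drp1 is one working option.
5. Compare cutting with unlabeled Drp1 at matched radii, lowering the probe's share if necessary.

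Experience differs between labs, so confirm your choice before calibrating brightness.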